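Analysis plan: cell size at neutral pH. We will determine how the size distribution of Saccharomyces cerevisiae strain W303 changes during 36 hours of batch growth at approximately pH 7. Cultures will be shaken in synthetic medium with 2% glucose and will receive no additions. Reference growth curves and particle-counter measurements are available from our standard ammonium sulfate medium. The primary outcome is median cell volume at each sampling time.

Nitrogen will come from 2.5 g/L each of ammonium sulfate and urea, whose opposing pH effects largely cancel. Ammonium alone acidifies, whereas urea alone raises pH and can slow growth. We will buffer with only 16.5 mM disodium phosphate and 1.8 mM citric acid, because even double that causes prolonged lag. Medium will be adjusted to 7.0 and filter-sterilized. Since evidence across strains is limited, we will first check growth against unbuffered medium. Volumes will be reported with measured pH, which may fall by half a unit.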